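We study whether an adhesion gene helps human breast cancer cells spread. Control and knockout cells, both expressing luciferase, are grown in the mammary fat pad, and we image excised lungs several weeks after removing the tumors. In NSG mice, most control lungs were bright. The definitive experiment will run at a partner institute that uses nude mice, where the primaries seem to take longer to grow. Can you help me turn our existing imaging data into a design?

A bright lung arises when cells first settle there and then grow into deposits large enough for the camera to detect. Your positive fraction is therefore incidence multiplied by sensitivity. A new host can shrink the deposits without evidently changing how many animals have them, and your slower primaries are a warning. Both groups could look dark whatever the gene does, however many mice you use.

Plan on histology as the primary endpoint, and proceed as follows.

1. Give control cells to about ten nude mice, ideally with an NSG group in parallel. Remove tumors at one matched volume and note how long each takes to reach it.

2. Image the lungs and fix them all, including those with no signal or visible nodules. Do not rely on extra weeks to make them bright.

3. Read hematoxylin and eosin sections at regular intervals through the tissue. Keep separate records of whether tumor is present, how many foci there are and how large they are. Stain ambiguous clusters for a human tumor marker.

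4. Divide the number of lungs positive by both methods by the number positive on sections to estimate imaging sensitivity. Recut the negative blocks, and sample more densely if that uncovers foci.

5. Take the pilot's histological incidence as a, the knockout incidence you want to detect as b, and their mean as m. For 80% power at two-sided 5% significance, use n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². For example, 50% against 20% requires 39 evaluable mice per group.

This caution rests on limited sarcoma evidence, and laboratories' results are mixed. Your line may image well in nudes, or its incidence may really change, so let the pilot decide. If imaging matches histology there, you can use it.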